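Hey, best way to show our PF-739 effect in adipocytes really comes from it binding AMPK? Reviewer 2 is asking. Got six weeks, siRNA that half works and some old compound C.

Your best bet is to show that the effect occurs without energy stress and disappears without AMPK, backed by an unrelated activator. A drug-resistant mutant tests binding most directly, but is a stretch in six weeks.

1. Start pooled CRISPR knockout of both PRKAA1 and PRKAA2 in preadipocytes now, with a non-targeting control. Skip cloning, allowing two weeks for editing, two for differentiation and two for assays. Confirm protein loss and comparable differentiation.
2. Run a PF-739 dose response in both pools, measuring your phenotype and pACC Ser79. Both responses should shrink or vanish in the knockout.
3. Show the effect at the lowest dose giving strong pACC, ideally with AMPK pThr172 near baseline. At high doses, some direct activators impair mitochondria and activate AMPK through AMP, which a knockout can't distinguish from binding. PF-739 may not, so check oxygen consumption at your dose, with phenformin as a stress control.
4. Reproduce the effect with an activator acting at another site, such as AICAR at 0.5 to 1 mM. MK-8722 and 991 are weaker corroboration because they share PF-739's pocket and related chemistry.
5. Optimise the siRNA in parallel, reverse transfecting differentiated cells against both alpha subunits. This is your fallback if editing fails or impairs differentiation, though residual AMPK can sustain the response.

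Leave out compound C, which inhibits too many other kinases to settle this.

If the reviewer insists on binding, cite the published biochemistry and describe your effect as AMPK-dependent. The usual β1 S108A mutant could mislead here, since PF-739 also activates β2 complexes.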